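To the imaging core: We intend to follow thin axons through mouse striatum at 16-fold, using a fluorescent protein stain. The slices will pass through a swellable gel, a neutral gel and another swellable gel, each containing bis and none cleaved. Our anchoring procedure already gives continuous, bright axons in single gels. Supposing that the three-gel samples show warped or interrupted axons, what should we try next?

Thanks for asking ahead. Poor anchoring would be most people's first guess, but your continuous axons in single gels make it a less likely one.

We would turn to the point where new material is made inside old. The first synthesis can leave live connection sites fixed throughout its product. The next synthesis recruits them, and layers that ought to slide past each other end up stitched together.

With bis gels, those sites are cross-linker molecules that still have one vinyl group free. The stitching probably causes uneven strain during final swelling, which could bend fine axons or make them appear broken. You might then record false endings, or spend weeks adjusting a sound stain. Some protocols succeed without addressing this, so it remains an explanation to test.

Our first change would be to quench those vinyl groups so that the next gel can form independently. Please prepare 0.2% ammonium persulfate with 0.2% TEMED in pure water, leaving out all monomer. Rock the expanded first gel in it for 2.5 hours at 37 °C. Wash with water for 30 minutes at that temperature and 30 minutes on the bench, since residual initiator could gel the next mixture prematurely. Repeat after the neutral gel and check the stain's brightness. Send us adjacent quenched and unquenched slices with their pre-expansion images, and we'll compare residual distortion and axon continuity.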